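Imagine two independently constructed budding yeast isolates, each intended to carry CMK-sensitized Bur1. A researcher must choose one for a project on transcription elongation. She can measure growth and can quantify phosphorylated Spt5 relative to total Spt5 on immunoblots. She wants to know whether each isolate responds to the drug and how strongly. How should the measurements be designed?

Take the phosphorylation sample 15 minutes after adding 20 µM CMK. This choice, and the rest of the design, follow from how the signals are produced.

A band reflects the balance between phosphate addition and removal at harvest. Define the remaining fraction as R(t) = (phospho-Spt5/total Spt5 in CMK) ÷ (the same ratio in DMSO). The apparent inhibition is then 1 − R(t).

If inhibition were permanent, R would fall and stay low, and any late time would serve. In liquid, however, R falls within 15 minutes and rises again by 60–90 minutes. Thus 1 − R at a late time understates the drug's effect. One dose suffices for the early sample, although R need not reach zero.

Growth, by contrast, sums the cells' activity over many cycles. Inhibition lasting about one cycle contributes little to that sum, and workers find that sensitized Bur1 cells continue growing in liquid. On CMK agar, growth stays blocked for days. One untested idea is that agar offers a few cells a large reservoir of drug, but the method works whatever the reason. Therefore, spot threefold dilutions of both isolates and the parent on YPD with 10 µM CMK and with DMSO, and look for a defect that needs both drug and allele.

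Extending the liquid window would require keeping R low. Redosing every 20–30 minutes is worth trying, since it deepens arrest in practice, but its effect on R is undetermined. Measure that by blot, with the parent on the same schedule.

Finally, these patterns differ between labs, so verify them locally. Compare plate and liquid growth, and measure R at 0, 15, 60 and 90 minutes at the working density. A reversal means sampling before it, while a sustained drop means one dose covers that interval. No drop calls for checking the allele, stock and readout. Choose the isolate with a specific growth defect and a clear fall in R at 15 minutes.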